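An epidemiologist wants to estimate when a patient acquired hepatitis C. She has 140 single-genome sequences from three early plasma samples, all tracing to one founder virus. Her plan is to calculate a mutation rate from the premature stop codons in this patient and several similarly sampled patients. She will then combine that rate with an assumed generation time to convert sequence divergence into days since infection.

Counting every stop-bearing genome can make the infection look too recent. Divergence after g generations is roughly d = μg, so inflating μ shrinks g = d/μ.

Each possible stop arises with probability μ/3. Across T opportunities in all sequenced genomes, N events therefore imply μ = 3N/T. Defective genomes can leave descendants, however, which add sequences without adding events.

Screen for host editing and analyse those sites separately, since their stops recur independently. Elsewhere, chance matches are negligible, so count each identical stop once per patient across all dates. Then solve for g and multiply by the generation time.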